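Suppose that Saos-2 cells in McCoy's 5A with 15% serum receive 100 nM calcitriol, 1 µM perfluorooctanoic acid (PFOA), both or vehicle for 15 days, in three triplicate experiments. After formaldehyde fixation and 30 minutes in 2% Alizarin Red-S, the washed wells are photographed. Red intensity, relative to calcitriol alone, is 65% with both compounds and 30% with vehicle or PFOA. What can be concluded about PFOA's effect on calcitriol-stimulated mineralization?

Alizarin Red-S binds calcium in deposited mineral, forming a red complex that remains after washing. Saos-2 cells are osteoblast-like and can mineralize their matrix over about two weeks, so the redness of a well is a semiquantitative measure of how much mineral has accumulated. Vehicle wells set the baseline, which includes background staining and any unstimulated deposition.

Less stain could also mean fewer cells, if PFOA were toxic. However, 1 µM is far below the concentrations that usually kill cultured cells, roughly a hundred micromolar or more, and albumin in the 15% serum will bind much of it. PFOA alone also leaves staining at the vehicle level. Cell loss is therefore an unlikely explanation for a drop of this size.

The useful comparison is the increase above baseline. Calcitriol raises intensity from 30 to 100, a gain of 70 points. With PFOA present, it rises from 30 to 65, a gain of 35 points. Provided the three experiments agree, PFOA partly inhibits calcitriol-stimulated mineralization, removing about half of the stimulated signal without detectably changing basal staining. Photographic intensity is not strictly proportional to calcium content, so half is an approximate figure for the mineral itself. The result shows functional antagonism of the calcitriol response in these cells, and leaves open whether PFOA acts at the vitamin D receptor or at another step.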